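A hasty reader, finding no bioplastic in engineered leaves on day five, would declare the construct dead. Fluorescent reporters have peaked by then, after all. But the polymer probably just accumulates slowly, and with a second gene delivery it is measurable on day thirteen.

Stimulated horse blood invites a similar error. The light from its neutrophils' oxidative burst peaks near 55 minutes, far later than reported for pigs or deer, for unknown reasons. A half-hour recording understates it. Both deadlines come from something faster.

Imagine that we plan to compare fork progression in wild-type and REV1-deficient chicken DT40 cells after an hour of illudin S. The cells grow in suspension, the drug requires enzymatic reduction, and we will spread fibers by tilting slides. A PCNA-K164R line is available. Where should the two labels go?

Our faster example would be ultraviolet light, whose instant lesions suit consecutive pulses. Borrow that deadline for a gradual process and we underestimate it. Illudin S affects human fibroblast forks increasingly after washout, probably because adducts form late. If chicken cells behave similarly, our mutant could look deceptively healthy.

Give CldU for 30 minutes before the drug, and provisionally leave three drug-free hours before 30 minutes of IdU. Unlike the leaves, the cells get no second dose. Accept disconnected tracks and compare median lengths against vehicle controls. To settle the interval, try zero, one and three hours, keeping the shortest that clearly separates PCNA-K164R from wild type.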